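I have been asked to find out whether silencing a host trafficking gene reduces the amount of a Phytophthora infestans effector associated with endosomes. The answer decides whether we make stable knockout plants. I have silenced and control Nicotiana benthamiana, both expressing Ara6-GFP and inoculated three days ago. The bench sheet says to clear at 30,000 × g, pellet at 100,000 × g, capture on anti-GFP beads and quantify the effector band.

If I simply follow the sheet, I could compare two bands near background and wrongly decide that the gene does nothing. Effectors in this system co-purify mainly from the 30,000 × g pellet, probably because the larger endosomal compartments land there. Finding Ara6 and effector in the crude fast pellet would not reassure me, as they could be on different vesicles.

So I will build the comparison on the slower pellet. I will homogenize equal leaf masses without detergent, remove debris, collect both pellets in sequence and put each on its own beads, still without detergent. For every eluate I will record total effector and effector divided by captured Ara6.

I want the faster pellet too, because no fold difference between the fractions is established and silencing might change compartment size. I also need comparable infection in both groups, and eluates free of chloroplast, Golgi and endoplasmic reticulum markers.

Only when control plants give a clear signal can I interpret a reproducible drop and recommend making the knockouts.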